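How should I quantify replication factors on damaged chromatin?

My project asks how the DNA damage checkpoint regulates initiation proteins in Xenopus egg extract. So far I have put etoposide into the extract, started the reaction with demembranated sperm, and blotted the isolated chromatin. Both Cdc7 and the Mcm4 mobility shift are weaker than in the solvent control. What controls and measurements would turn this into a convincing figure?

Best answer: The change that matters most is adding etoposide later. Topoisomerase II loads quickly onto decondensing sperm, and 300 µM etoposide traps it there. Nuclei stay small and bind less Cdc7 even with the checkpoint blocked. The checkpoint recruits protein phosphatase 1 (PP1) to dephosphorylate Mcm4, but Cdc7 normally outpaces it. Your weak shift probably requires both effects.

1. Start with sperm at 23 °C. Confirm decondensation and nuclear formation microscopically, then add drug or vehicle at about 30 minutes. Adjust for each extract, since replication follows shortly.
2. Compare dosing at 0, 15 and 30 minutes, with and without 5 mM caffeine. Harvest chromatin 40, 60 and 90 minutes after sperm addition.
3. Measure nuclei and blot topoisomerase II, Cdc7, Mcm4 and PP1. Late dosing should give normal-sized nuclei, less trapped topoisomerase and more Cdc7. Verify checkpoint activation separately.
4. Split the Mcm4 band into equal upper and lower halves. Percentage hyperphosphorylation is 100 × upper signal / total signal.
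5. Assess rescue for each readout. If caffeine restores Mcm4 but not Cdc7, report checkpoint-dependent phosphorylation loss and checkpoint-independent Cdc7 loss. Rescue demonstrates necessity without establishing sufficiency.

To reveal the checkpoint's contribution in properly assembled nuclei, combine 100 µM aphidicolin with partial Cdc7 inhibition, titrating PHA-767491 around 0.75 µM. The shift should almost vanish, and caffeine should restore it.

To test dephosphorylation directly, add 50 µM PHA-767491 at 60 minutes and sample over three minutes. Expect modest loss in controls and nearly complete loss with etoposide. Test PP1 dependence using 1.2 µM inhibitor-2, which should restore the shift but not replication.

The timing evidence is qualitative, and the link from poor assembly to Cdc7 loss is inferred. The rule is untested in preformed nuclei and cells, and where Cdc7 is limiting the checkpoint alone might suffice. Other labs' results vary, so use step 2 to check your own extract.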